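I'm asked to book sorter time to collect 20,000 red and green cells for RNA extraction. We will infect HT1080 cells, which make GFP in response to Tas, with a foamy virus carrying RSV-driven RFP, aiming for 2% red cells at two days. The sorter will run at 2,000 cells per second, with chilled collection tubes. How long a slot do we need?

My first impulse is to assume that half the red cells will be green, which gives about seventeen minutes. But the second signal depends on an event that the first doesn't require. Whenever detection involves a further step, real cases can stall before it, and the visible group is smaller than expected. I remember that bacteria can cohere when pressed together and still pass a settling test as non-sticky, because settling also requires them to meet and form sinking clumps.

Here the further step is starting Tas expression from a weak internal promoter. Silent or defective genomes can still make RFP, so my guess would leave us short of RNA.

In these cells, only about 10% of those with a constitutive marker turn green by two days. The near-complete overlap obtained with Tas-linked RFP is no guide, since that marker never shows the others. We therefore need 20,000/(0.02 × 0.1), or ten million cells, which takes about 83 minutes before sorting losses. I'll provisionally book two and a half hours, ask for spare cells, and measure both fractions in a small low-multiplicity pilot before confirming the slot.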